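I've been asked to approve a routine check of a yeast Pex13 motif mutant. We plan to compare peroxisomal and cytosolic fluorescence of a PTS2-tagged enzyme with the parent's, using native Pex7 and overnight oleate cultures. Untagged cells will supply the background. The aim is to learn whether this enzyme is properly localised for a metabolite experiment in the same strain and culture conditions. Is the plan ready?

Autofluorescence would be the usual concern, but the untagged cells cover it. What catches my eye is a verdict drawn from an end result, which can stay normal through a large partial loss. Mice can behave normally with many neurons in a region lacking a receptor, possibly because the rest suffice.

Surplus Pex7 can similarly conceal poor recycling, so calling the motif dispensable would require lowering the carrier and checking for trapping. But that masking misleads only someone who asks about the machinery. We are asking where the enzyme ends up, in exactly the cells we'll use, and delivery by spare carrier still counts.

I'll approve the plan as written. We'll image at native expression, subtract background, compare ratios with the parent's, and report localisation under these conditions.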